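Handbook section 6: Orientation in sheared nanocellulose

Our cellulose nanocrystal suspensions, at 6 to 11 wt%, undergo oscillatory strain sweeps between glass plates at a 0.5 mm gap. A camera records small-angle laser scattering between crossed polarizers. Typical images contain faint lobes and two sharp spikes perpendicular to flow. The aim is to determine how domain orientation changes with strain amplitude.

1. Before interpreting spikes, image the empty fixture at measurement settings. Glass and optics can imitate aligned domains, even between crossed polarizers.
2. Repeat at several lower-plate angles, since a single blank may miss the patch responsible.
3. If spikes appear, clean or find a clear position, then remeasure, because they can hide lobes.
4. Mask persistent artifacts before azimuthal analysis, using fixed sectors sized from the blanks. Subtracting one blank is unreliable when the artifact varies with angle.
5. Keep spikes that are absent from every blank, survive cleaning and reloading, and track deformation reproducibly, because samples can also produce them.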